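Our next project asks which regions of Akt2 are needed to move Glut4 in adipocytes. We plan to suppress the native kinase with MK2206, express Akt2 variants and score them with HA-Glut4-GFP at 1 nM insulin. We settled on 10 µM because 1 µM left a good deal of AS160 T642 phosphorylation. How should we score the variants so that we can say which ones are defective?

Revisit the 10 µM first, because every score depends on it. The band you saw at 1 µM can persist after translocation has ceased, so you may be using tenfold more drug than necessary. Your variants need the MK2206-resistant W80A background, and its resistance is established only up to 1 µM. Above that, inhibition of the construct or off-target effects could make a functional variant look defective.

1. In reporter-only cells, run half-log doses from 0.01 to 10 µM plus vehicle. Pretreat for 60 minutes, then give insulin or medium for 30.
2. Define the response as surface HA/GFP with insulin minus that without. Keep the lowest dose leaving no more than a preset 5–10% of the vehicle response, whatever the blot shows.
3. Verify that Akt2-W80A, at near-endogenous expression, fully restores the response at that dose.
4. Build each variant on W80A, match expression and divide its response under drug by that of plain W80A. Values reproducibly well below one indicate a defect.

Other groups have had mixed results, so establish both block and rescue yourselves before cloning the panel.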